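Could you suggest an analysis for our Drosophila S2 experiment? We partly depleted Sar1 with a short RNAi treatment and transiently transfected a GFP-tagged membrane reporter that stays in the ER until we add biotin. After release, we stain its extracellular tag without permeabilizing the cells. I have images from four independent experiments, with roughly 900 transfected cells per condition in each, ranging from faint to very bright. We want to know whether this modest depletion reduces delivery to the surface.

Compare the conditions separately at low, medium and high reporter expression, and keep the brightest cells. The remaining Sar1 may be enough for a small cargo load yet insufficient for a large one. Since most cells express modest amounts, an overall average could look normal even after you match expression between conditions.

1. Include all healthy GFP-positive cells, even those with no surface stain. Check that neither channel saturates the detector. If surface signal levels off in bright cells, titrate the antibody to exclude a staining limit, but do not trim those cells, because export may be reaching capacity there.
2. Subtract background from both channels and divide surface signal by total GFP for each cell.
3. Before comparing treatments, set GFP boundaries from each experiment's control and apply them to both conditions. There is no established cutoff, so start with the top fifth as high and halve the remainder. Aim for at least 50 to 100 cells per class, condition and experiment.
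4. In every class and experiment, calculate R = median depleted transport / median control transport. Percentage inhibition is 100 × (1 − R).
5. Declare the high class your main comparison and report all three. Test log R against zero across the four experiments, then do the same with log R(high) − log R(low) to assess load dependence.

Plot transport against GFP and look for curves that part as expression rises. Check that shifting the cutoff preserves your conclusion and that both conditions have similar expression within each class. A thorough Sar1 depletion would be a useful positive control. If bright cells run short, image more or raise expression before calling the result negative.

The evidence for this pattern is narrow and comes from human cells, so let your curves show whether it holds in flies. A defect under heavy reporter load would not establish one for native proteins.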